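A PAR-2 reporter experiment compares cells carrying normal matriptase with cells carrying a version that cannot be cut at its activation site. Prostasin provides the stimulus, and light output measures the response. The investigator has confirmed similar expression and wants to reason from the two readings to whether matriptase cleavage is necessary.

Coexpress full-length, active, membrane-anchored prostasin with each variant, keeping HAI-1 constant. The reason follows from what generates the light. Wildtype matriptase can convert to its highly active form, so soluble prostasin suffices. The locked mutant remains a zymogen, roughly thirtyfold weaker on peptide substrate, and plausibly needs a partner in its own membrane. Silence after soluble stimulation therefore confounds a cleavage requirement with an unsuitable stimulus. With coexpression, expect approximately wildtype signaling. The proximity explanation is unproven and rests on one mutant, so compare both formats for yours.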